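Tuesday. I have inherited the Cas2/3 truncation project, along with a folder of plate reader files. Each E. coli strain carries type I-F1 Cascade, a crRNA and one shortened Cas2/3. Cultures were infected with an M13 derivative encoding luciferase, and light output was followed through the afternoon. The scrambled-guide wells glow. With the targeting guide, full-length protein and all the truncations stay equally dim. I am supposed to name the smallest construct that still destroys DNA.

What does a dim well actually require? Only that M13 does poorly, and I-F1 Cascade can manage that by binding. Swapping plaques for light doesn't change this. Every truncation could be dead, and the scrambled guide wouldn't tell me, since it also prevents binding. Turning down Cas2/3 expression is pointless if the dimness never depended on it.

First I need wells with the targeting guide and neither protein component, each separately, and both. The precedent is a single system, so I should see how ours behaves. If Cascade alone is just as dim, I can't claim even residual activity from these files.

The ranking will then have to come from transformation. I'll give each strain a multicopy plasmid with the PAM and a perfect protospacer, or a non-target plasmid, and plate dilutions on inducer with all the antibiotics. My score is non-target over target colonies per microgram, from three independent runs.

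I expect Cascade alone to score well above one, so that is my floor. Provided full-length Cas2/3 clears it by much more than the scatter, I'll shortlist truncations that also clear it, then purify them to confirm degradation.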